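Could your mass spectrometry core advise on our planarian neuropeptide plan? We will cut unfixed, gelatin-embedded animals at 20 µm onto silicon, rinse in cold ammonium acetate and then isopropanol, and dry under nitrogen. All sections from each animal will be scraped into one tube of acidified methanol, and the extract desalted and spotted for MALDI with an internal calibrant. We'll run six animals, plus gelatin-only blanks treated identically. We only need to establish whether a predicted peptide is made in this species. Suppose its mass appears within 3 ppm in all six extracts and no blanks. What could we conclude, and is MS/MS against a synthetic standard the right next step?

For a peptide near 1,500 Da, 3 ppm is about 0.005 Da. That window excludes most unrelated ions, but rearranged sequences have identical masses, as do leucine and isoleucine, and other compositions can fall within it. A whole animal contains thousands of proteins, collectively far more abundant than any neuropeptide, so even slight breakdown in unfixed tissue supplies many candidate fragments. Six matching extracts establish reproducibility, but an abundant impostor would recur just as faithfully.

Gelatin may well outweigh the tissue in each section. Clean blanks argue strongly against gelatin itself, the silicon, solvents or matrix as the source. They cannot exclude gelatin fragments generated by animal proteases, or material from food in the gut. Such products would almost certainly differ in sequence from the predicted peptide, so fragmentation addresses them more directly than additional blanks would.

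Losses during preparation matter in the other direction. A small soluble peptide can diffuse across 20 µm in seconds, so the aqueous rinse could remove a substantial fraction, and pooling dilutes neural material with everything else. Those effects would make a negative result weak. Under the supposed outcome, however, enough of the ion survives to be detected six times out of six. Movement within sections and loss of position on scraping are irrelevant to whether the species makes the peptide.

MS/MS usually needs more material than a parent-mass measurement, but each spot typically uses only part of an extract, and the remainder can be concentrated. The isolation window is also around a hundred times wider than the mass tolerance or more, so neighbouring ions may contribute fragments. A synthetic standard helps here by showing which fragments, and what relative intensities, to expect.

The mass result alone would establish a reproducible, animal-dependent ion consistent with the prediction. MS/MS against the synthetic peptide, bearing the predicted modifications, is the right next step. A matching fragment series covering most of the sequence would justify concluding that the species makes it, while a clear mismatch would reject this assignment without proving the peptide absent.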